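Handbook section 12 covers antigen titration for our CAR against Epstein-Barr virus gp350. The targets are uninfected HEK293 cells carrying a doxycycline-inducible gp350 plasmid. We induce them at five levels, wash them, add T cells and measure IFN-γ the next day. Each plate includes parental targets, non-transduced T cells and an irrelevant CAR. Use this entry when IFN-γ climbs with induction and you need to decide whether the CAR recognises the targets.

1. Identify the antigen source. In infected cultures, free virions bearing an envelope protein can trigger its CAR, so virion-only wells and a separate cell readout are needed. Here gp350 comes from a plasmid, and no virions are made.
2. Check that the three controls stay at baseline, because this excludes nonspecific activation.
3. Plot IFN-γ against induction level to show the dependence on antigen.
4. Report the rise as recognition of gp350-expressing cells. The standard controls support that reading, so no extra wells are needed.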